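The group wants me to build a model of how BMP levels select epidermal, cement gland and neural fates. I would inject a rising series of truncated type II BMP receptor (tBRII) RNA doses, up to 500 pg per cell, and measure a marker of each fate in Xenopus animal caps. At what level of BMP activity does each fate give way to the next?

My dose axis stands for two things, since tBRII inhibits Activin/Nodal alongside BMP. An apparent BMP threshold could therefore reflect Smad2 loss. With results mixed between labs, I'll measure phospho-Smad1/5/8 and phospho-Smad2 myself, blotting each dose at stage 15 against tracer-only caps. Lower doses might spare Smad2, but I can't count on it. If none does, I'll try dorsomorphin up to 20 µM, checking both signals again. I'll fit BMP thresholds only where phospho-Smad2 holds, and treat points where both fall as dual inhibition.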